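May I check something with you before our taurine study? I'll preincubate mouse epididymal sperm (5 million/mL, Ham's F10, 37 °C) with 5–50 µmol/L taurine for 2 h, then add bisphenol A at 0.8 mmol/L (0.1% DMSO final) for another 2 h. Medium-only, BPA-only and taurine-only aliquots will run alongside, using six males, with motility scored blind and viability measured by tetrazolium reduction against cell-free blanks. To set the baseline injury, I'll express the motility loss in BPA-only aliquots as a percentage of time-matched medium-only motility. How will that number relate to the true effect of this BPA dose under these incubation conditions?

Let's write the number down first: we take medium-only motility minus BPA-only motility, divide by medium-only motility and multiply by 100. Both aliquots come from the same male and spend four hours at 37 °C, so the ordinary decline during incubation is already in our reference.

Now we look for anything else that differs between the tubes, and we find the DMSO. Strictly, we are measuring BPA plus solvent against neither. How much could that matter? At 0.1%, DMSO is about 14 mmol/L, crosses membranes readily and is well below the percent-level concentrations at which sperm motility usually suffers. Suppose, purely for illustration, that we read 60% motile in medium and 30% in BPA, giving a 50% loss. If the solvent alone cost two points, the corrected loss would be 28 divided by 58, or about 48%. DMSO would have to be far more harmful than that to alter our interpretation, whereas 0.8 mmol/L BPA is a heavy dose likely to cause substantial injury.

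Next we ask whether the BPA stays dissolved. Our dose is about 180 mg/L, delivered from a 0.8 mol/L stock. That is of the same order as its room-temperature water solubility, roughly 120–300 mg/L, and warming to 37 °C helps. We could get transient precipitation where the stock enters, so we should mix promptly into warm medium, but a large lasting shortfall is unlikely.

So our number should be a good estimate of the true relative motility loss caused by this BPA dose under these conditions. Any overstatement from DMSO is likely to be smaller than the scoring variation. A 0.1% DMSO aliquot would document that, but we would not expect it to change the baseline. We can calculate the loss within each male and use it for the taurine comparison.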